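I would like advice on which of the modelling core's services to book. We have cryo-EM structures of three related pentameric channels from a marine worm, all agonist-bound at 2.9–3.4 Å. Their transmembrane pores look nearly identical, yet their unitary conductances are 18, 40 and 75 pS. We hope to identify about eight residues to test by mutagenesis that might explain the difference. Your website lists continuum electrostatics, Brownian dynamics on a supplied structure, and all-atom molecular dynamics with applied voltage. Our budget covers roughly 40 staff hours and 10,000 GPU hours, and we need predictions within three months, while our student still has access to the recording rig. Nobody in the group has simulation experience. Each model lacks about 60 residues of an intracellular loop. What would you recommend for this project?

I would book continuum electrostatics, with part of the time set aside for sequence comparison and modelling the missing loop. With such similar pores, the likeliest explanation is charged residues in the intracellular portals, at the pore ends or in the extracellular vestibule and its lateral entrances between subunits. Your missing residues could hold the answer: in 5-HT3A receptors, replacing three portal arginines raises conductance more than twentyfold. Any calculation on the incomplete structures could miss such an effect.

Allow about 10 staff hours for alignment and AlphaFold modelling of the pentamers, 15 for Poisson-Boltzmann calculations and pore and portal dimensions, and 5 for ranking candidates, leaving 10 for follow-up. Ask for calculations at your recording ionic strength, with and without several loop models. Favour positions facing the ion pathway whose charge follows the conductance order, and judge poorly predicted loop segments by sequence alone. Request the shortlist within three weeks.

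Meanwhile, have your student swap the intracellular loops, including the portal helices, between the 18 and 75 pS channels. If conductance follows the loop, concentrate your eight mutations there. Otherwise, prioritise the pore ends, vestibule and lateral entrances. Make reciprocal substitutions for the best candidates, since raising the low conductance is more persuasive than only lowering the high one. First confirm that all three conductances were measured at matching voltages and in matching solutions, especially for divalents.

Brownian dynamics is the best use of the reserved hours if the differences lie in well-resolved regions, or if both width and charge vary. It estimates currents cheaply for many mutants, but should reproduce the wild-type order before you trust it. Check both current directions too, because it holds the protein rigid and a cryo-EM model's extracellular entrances can be too narrow even with the pore open. If inward current alone is far too low, ask about using still-open snapshots from roughly a microsecond of all-atom relaxation without backbone restraints or voltage.

I would skip all-atom dynamics with applied voltage for now. An 18 pS channel passes only about 22 ions per microsecond at 200 mV, force-field errors can rival your twofold differences, and three systems would probably exhaust your staff hours. It would be more useful later, to explain a confirmed mutation.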